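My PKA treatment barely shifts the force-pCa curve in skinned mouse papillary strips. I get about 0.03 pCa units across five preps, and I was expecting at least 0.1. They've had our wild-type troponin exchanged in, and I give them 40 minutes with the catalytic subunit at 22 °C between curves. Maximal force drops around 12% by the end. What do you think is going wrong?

My best bet is that the troponin I is already largely phosphorylated before your first curve. Mouse hearts are usually highly phosphorylated at Ser23/24 after harvest, and thick papillary strips exchange poorly in the core. In freshly skinned tissue with ATP present, retained kinases can probably phosphorylate the incoming troponin too, even at 4 °C. Weak PKA treatment comes second.

The quickest test is a Phos-tag gel blotted for total troponin I, comparing unexchanged, exchanged and exchanged plus PKA strips. Include your recombinant complex with and without PKA.

- If exchanged strips are already phosphorylated, dephosphorylate after exchange, just before the first curve. Wash in rigor buffer, then in EGTA-free rigor buffer with 1 mM MnCl2, and add 3,000 U/mL lambda phosphatase for an hour at room temperature. Wash three times for ten minutes in relaxing solution and confirm by blot. This also dephosphorylates myosin-binding protein C, which may contribute to the PKA response.
- If phosphorylation starts low and stays low, fix the kinase step. Try fresh catalytic subunit at 500 to 1,000 U/mL in relaxing solution with about 5 mM MgATP and fresh DTT for 60 minutes. Failure on the soluble complex too points to the enzyme or buffer.
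- If phosphorylation goes from low to high, look at the mechanics. Reset sarcomere length before each curve and normalize each to its own maximum. Try 2.0 µm, where the PKA shift tends to be larger than at long lengths.

A 12% force loss is fairly ordinary over two curves. Rundown usually lowers pCa50, though, so some of your 0.03 may not be due to PKA at all. Run a time-matched control without PKA, and keep maximal activations brief.

Use strips under about 150 µm thick and 1 to 2 mg/mL complex overnight at 4 °C, aiming for at least 70% replacement. A tagged troponin T lets you measure this. If exchange remains poor, lower the native phosphorylation by giving the mice propranolol before harvest, or compare separate strips exchanged with wild-type and S23D/S24D troponin.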